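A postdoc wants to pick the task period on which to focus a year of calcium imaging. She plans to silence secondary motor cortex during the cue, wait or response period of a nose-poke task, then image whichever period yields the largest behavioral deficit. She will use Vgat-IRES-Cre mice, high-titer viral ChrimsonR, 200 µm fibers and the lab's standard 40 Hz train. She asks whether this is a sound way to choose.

The ranking could send her to the wrong period. Fast trains in this preparation inhibit cortex past the end of illumination, so lighting the wait might also impair the response and inflate the wait's apparent importance. She can avoid paying that price for silence, because local suppression is already total at 10 Hz.

After at least two months of expression, she should test all three periods with 2 ms, 635 nm pulses at 10 Hz and 2 mW at the cable tip, and choose her imaging period from those deficits.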